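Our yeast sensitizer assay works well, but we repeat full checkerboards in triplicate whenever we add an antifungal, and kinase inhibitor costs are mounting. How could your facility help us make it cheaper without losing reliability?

The biggest saving would come from reserving triplicate checkerboards for hits. Run each new antifungal's dilution series alone and with two fixed inhibitor concentrations chosen from your existing data, then confirm MIC shifts of fourfold or more. Reanalyse your old checkerboards first to see what this would have missed.

Check each new pairing for better growth with the inhibitor, even among drugs targeting one pathway, since interference can hide sensitization. If you see it, try another inhibitor.

A facility can help most with miniaturization. Moving from 200 µL to 40 or 50 µL in 384-well plates cuts inhibitor use at least fourfold, and acoustic or digital dispensing, where available, avoids wasteful intermediate dilutions.

For a pilot, bring one synergistic pair and one inactive pair to compare across formats on three days. Keep inhibitor-only and matched DMSO controls on every plate, and fill the edge wells with medium to limit evaporation.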